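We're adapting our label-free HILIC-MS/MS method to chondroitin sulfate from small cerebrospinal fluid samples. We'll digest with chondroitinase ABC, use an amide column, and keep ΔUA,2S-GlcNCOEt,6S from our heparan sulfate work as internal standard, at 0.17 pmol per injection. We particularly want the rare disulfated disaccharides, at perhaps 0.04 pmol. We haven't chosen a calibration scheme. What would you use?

I'd start from the fact that every vial will hold several times more of an added relative than of the compounds you care about. If even a little of that addition registers as analyte, it makes a pedestal that doesn't shrink with the sample, and trace amounts get lost on top of it.

Your disulfated disaccharides are the likeliest victims. They are isomers of ΔUA,2S-GlcNAc,6S, which is one CH₂ lighter than your standard. Background at that mass, if it elutes with them, would make the fluid's chondroitin sulfate look more heavily sulfated than it is.

In heparan sulfate analysis, this standard can set the floor for ΔUA,2S-GlcNAc,6S, so that it takes roughly ten times more material than the rest, perhaps because of an N-acetyl impurity. For your analytes this is only a suspicion, since the column may separate them from the background.

To settle it, begin with solvent and replicate injections of internal standard alone at several concentrations, monitoring all your transitions. Then run authentic chondroitin disaccharides. A blank peak that grows with the spike and overlaps one of them calls for less spike, a different gradient or another standard. Once that is decided, build a multilevel area-ratio curve bracketing 0.04 pmol, with the spike matched to your samples. Quantify only above ten standard deviations of the spiked blank's ratio divided by the slope.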